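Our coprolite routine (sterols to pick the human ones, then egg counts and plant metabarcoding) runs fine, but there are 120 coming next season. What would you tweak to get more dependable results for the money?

I'd change the order so that a cheap DNA host screen of every specimen comes first, with sterols as supporting evidence for ambiguous specimens and those carrying important conclusions. You're already extracting DNA, and sterols can struggle to separate humans from pigs. Even a clean human sterol and bile acid profile may come from a dog, perhaps one that ate human food or faeces, so you risk counting its meals and parasites as ours. A short mammalian mitochondrial amplicon, without a human blocker, adds little to the plant run. Modern human contamination can mislead it, so check it against shotgun data on about twenty specimens before switching.

If libraries are affordable throughout, shallow shotgun sequencing at two to five million reads each is a stronger screen, giving you host DNA, gut microbes and damage patterns together. If dog DNA dominates despite human lipids, report the specimen as possibly canine and leave it out of human totals. Eaten dog meat or contamination could also explain it, so check the microbes, damage and blanks. Where DNA survives poorly, keep sterols first and add bile acids for doubtful cases, but call the producer unconfirmed.

Sample each specimen once, removing the surface and gently mixing material from several points along the interior before splitting it. This reduces patchiness and makes the results comparable. Keep at least a third intact.

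Put any savings into replicating the plant work. Run three or four separately tagged trnL P6 PCRs per extract, require a taxon in at least two, and include an extraction blank per ten or so specimens, plus PCR negatives. A quick qPCR on neat and tenfold diluted extract catches inhibition before you pay for sequencing. Replicates and a good local reference library usually buy more than extra depth.

For eggs, use a fixed dry mass, say 0.5 g, with Lycopodium tablets and a fixed stopping rule, and have a tenth recounted blind. Keep the coarse sieve residue, since its seeds and epidermis give you an almost free check on the plant DNA.

Randomise contexts across batches and take the first twenty right through before committing the rest. Check the excavation records for fragments of the same stool, too, so you don't pay to count one meal twice.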